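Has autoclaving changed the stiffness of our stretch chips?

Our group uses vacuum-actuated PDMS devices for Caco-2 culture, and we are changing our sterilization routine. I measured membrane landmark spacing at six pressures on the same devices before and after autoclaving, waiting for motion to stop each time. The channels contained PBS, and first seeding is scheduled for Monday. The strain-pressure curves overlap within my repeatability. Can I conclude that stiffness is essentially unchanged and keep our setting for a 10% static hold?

Curves like these arise because vacuum deforms the device until its elastic restoring force balances the load. Their slope therefore reflects whichever material supplies most of the stiffness, which is the PDMS.

That becomes a problem when someone uses overlapping curves to declare an epithelium unharmed. Soft tissue can be invisible in steady strain while still slowing recoil, so one would then compare recovery times with and without cells. Evidence for that approach differs among labs, and it needs checking on your own seeded and stripped devices.

Your chips have not been seeded, however, and the PDMS is exactly what you are asking about. Your reading is right.

Calculate strain as (L − L₀)/L₀, where L₀ is the resting spacing, and fit it against pressure over the linear range. Take the change in slope for each device and report the mean with a confidence interval. If that interval lies within your tolerance, keep the existing setting. The pressure you need is 0.10 divided by the slope.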